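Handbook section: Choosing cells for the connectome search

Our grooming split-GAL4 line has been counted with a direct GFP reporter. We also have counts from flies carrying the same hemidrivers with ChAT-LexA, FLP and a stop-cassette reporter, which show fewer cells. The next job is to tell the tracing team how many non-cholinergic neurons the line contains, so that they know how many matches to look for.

These counts come from different genotypes, so their difference cannot yet set a tracing target.

1. Withhold the remainder and percentage, because even a smaller intersection can include cells outside the counted parent.
2. Sum matched cholinergic, GABAergic and glutamatergic intersection counts. Exceeding the parent beyond counting error signals overlap or outside cells. Agreement proves little, because omissions can offset extras.
3. Perform ChAT in situ hybridisation in the parent genotype and give the tracers the GFP-positive, ChAT-negative count, because those cells demonstrably belong to the pattern.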